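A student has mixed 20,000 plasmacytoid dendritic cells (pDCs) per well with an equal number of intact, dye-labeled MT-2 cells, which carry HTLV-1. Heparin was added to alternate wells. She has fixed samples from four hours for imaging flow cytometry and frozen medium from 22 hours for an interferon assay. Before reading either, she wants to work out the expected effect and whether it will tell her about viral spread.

A quick calculation from competitive binding would probably get the sign wrong, because it assumes that heparin can cover exposed virions. Here the virions lie within a surface matrix and are sensed through contact.

Start instead from pair formation. With P single pDCs and I single infected cells, conjugates C form at rate aPI and separate at rate bC. At balance, C = (a/b)PI. Competition would lower a, but shielding should blunt that effect. A multivalent chain bridging matrix and pDC would raise a or lower b. She should therefore predict more conjugates and, within this line, more interferon.

Each relevant imaged event is a conjugate or a single cell, so the frequency to compare within donors is C / (C + P + I), at a constant input ratio.

Nothing in this derivation describes productive infection. Transmission may remain unchanged and requires a separate reporter T-cell assay.

Bridging is an assumption with modest support. She can check the prediction by titrating heparin and confirming that it leaves the response to a soluble TLR7 agonist unchanged.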